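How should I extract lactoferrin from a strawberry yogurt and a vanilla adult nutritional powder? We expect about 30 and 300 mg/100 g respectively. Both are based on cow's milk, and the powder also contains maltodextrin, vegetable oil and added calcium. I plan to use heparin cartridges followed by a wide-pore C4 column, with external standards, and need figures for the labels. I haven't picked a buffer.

Best answer: Your buffer will have two jobs, because the liquid that releases the protein also carries it onto the cartridge. In any extraction followed by affinity capture, a solution can succeed at one and fail at the other, and external calibration makes up for neither. Here the food may keep hold of lactoferrin, while calcium that comes out with it can weaken binding to heparin. Either would make your labels understate the content.

Start simply, with two extractions in warm 0.2 M phosphate at pH 8, which often suffices for both food types. Results aren't consistent between labs, though, particularly for partially hydrolysed formula, and the cause is untested. Measure spike recovery separately in each of your products, around its expected level.

If either gives under 90%, prepare fresh phosphate containing, per litre, 120.1 g urea (2 M), 4.68 g NaCl (80 mM), 1.49 g disodium EDTA dihydrate (4 mM) and 1.6 mL Tween 20 (0.16%). Adjust to pH 6.0 last. The evidence, from just one lab, favours using all four and shows poorer recovery at pH 7 and 8. For the yogurt, which is below 100 mg/100 g, consider pooling two or three extractions even then, and repeat the spikes under your final conditions.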